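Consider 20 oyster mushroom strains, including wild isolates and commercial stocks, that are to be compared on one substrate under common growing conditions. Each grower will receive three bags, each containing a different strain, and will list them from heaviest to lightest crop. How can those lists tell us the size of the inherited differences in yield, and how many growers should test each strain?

Write a bag's yield as y = grower effect + g + e, where strain effects g and errors e are normal with standard deviations (SDs) σg and σe. Comparing bags within a grower cancels the grower effect. Ranks have no units, so set σe = 1, making σg the genetic-to-residual ratio.

The difference between two independent errors has variance 2. A strain with true advantage d therefore wins with probability p = Φ(d/√2), where Φ is the standard normal distribution function. Inverting gives d = √2 Φ⁻¹(p). A Thurstonian fit extends this reasoning to whole rankings, giving each strain a mean m and sampling variance v.

For n independent comparisons of a pair, the estimated gap has variance of approximately 2p(1 − p)/[n φ(d/√2)²], where φ is the normal density. This grows very rapidly as p approaches zero or one. The winner becomes obvious while its margin becomes obscure.

The usual second stage treats each m as normal with variance σg² + v and estimates σg, using weights 1/(σg² + v). Strains that nearly always win or lose thus count for very little.

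With limited replication, the result tends to be too small when σg is near two or above. The algebra suggests two explanations without proving either: the weights discount the extremes, or the flattening of p has already concealed their distance. Increasing n helps under both.

The required replication comes from simulation, for a normal trait, a single environment and 20 crop varieties compared three at a time. It is about 30 per entry below a ratio of two, and greater, at times exceeding 100, above two.

For mushrooms, use the first equation to create at least 30 datasets at each of several σg values, some far above your expectation. Estimate σg from both y and its ranks, recording fits that break down. If neither route finds the truth, reconsider the design and analysis. If both do with few breakdowns, proceed. If only the rank route runs low or often breaks down, recruit more growers or have every crop weighed.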